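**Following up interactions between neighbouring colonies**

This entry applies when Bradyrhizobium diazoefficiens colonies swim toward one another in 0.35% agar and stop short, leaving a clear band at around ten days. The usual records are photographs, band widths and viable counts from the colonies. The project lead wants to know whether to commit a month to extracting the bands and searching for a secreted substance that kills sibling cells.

Establish what lives in the band first. It can hold about 10⁸ CFU/ml while looking empty.

1. Sample the band and clear agar 4 mm beyond an outward edge before touching the colonies, to limit carryover. Expect about 10⁷ CFU/ml at the outer site, where extrapolating from visible turbidity can be 100-fold low. These guides come from one strain, so verify yours.
2. Take blanks from an uninoculated plate, because swimmers can populate clear areas of the test plate.
3. Release the cells by mixing 100 µl of agar with 900 µl of diluent. Vortex for 30 seconds, shake for 10 minutes and revortex.
4. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, so that dense samples remain countable. After about five days, calculate CFU/ml as colonies/(0.02 × total dilution).
5. Apply live/dead staining and transfer band material to fresh medium, because appearance cannot distinguish death from arrest.
6. If cells are abundant, mostly alive and able to regrow, investigate suppressed growth and motility. A screen for killing alone could miss the cause.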